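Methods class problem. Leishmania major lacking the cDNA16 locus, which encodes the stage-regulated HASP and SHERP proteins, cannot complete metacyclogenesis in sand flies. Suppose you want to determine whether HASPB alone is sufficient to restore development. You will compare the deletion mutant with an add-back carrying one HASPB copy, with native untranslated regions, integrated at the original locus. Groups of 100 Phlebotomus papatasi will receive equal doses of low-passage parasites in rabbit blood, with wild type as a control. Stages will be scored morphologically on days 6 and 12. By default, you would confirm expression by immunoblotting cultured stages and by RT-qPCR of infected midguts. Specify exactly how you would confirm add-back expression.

I need the expression check most if the add-back fails to rescue, because that argues against sufficiency only if HASPB protein was present in the fly at the right time. A single copy with native untranslated regions avoids episome loss and gross overexpression, and low passage limits loss of fly competence.

Still, the construct does not recreate the locus. It lacks its neighbors and presumably brings a resistance cassette with its own RNA processing signals, which could alter regulation. Culture is also an inducing treatment in itself: spent, acidified medium may switch on a construct that midgut signals do not. A good immunoblot therefore shows only that the line can make HASPB.

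Would midgut RT-qPCR close the gap? Leishmania regulates expression largely after transcription, including at translation, so RNA does not guarantee protein. A pooled signal also mixes parasite stages, and a midgut immunoblot would share that problem. I need protein measured in individual parasites. A tag could disturb HASPB's N-terminal acylation or its trafficking, so I would use an antibody to the native protein.

I will keep the culture immunoblot to qualify the clone, but replace RT-qPCR as the deciding test with anti-HASPB immunofluorescence on fixed, permeabilized parasites from the day 6 and day 12 dissections. Wild type and deletion mutant will be stained alongside and imaged at identical settings, the mutant defining background from gut material and residual rabbit immunoglobulin. I will compare intensity within morphological stages across several flies, including the stages preceding metacyclics, since arrest could itself prevent late expression.

If protein reaches wild-type levels without rescue, HASPB alone is insufficient. If it is absent in the fly, sufficiency remains untested, however good the culture blot looks, and that is the false negative the default checks could let through.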